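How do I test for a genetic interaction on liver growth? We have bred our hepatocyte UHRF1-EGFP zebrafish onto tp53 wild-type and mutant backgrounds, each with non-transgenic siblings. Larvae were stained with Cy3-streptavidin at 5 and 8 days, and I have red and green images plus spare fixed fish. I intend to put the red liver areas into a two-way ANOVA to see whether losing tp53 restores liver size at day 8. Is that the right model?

The model is reasonable, but the red areas could give you the wrong answer. Streptavidin binds the hepatocytes' own biotin, so its signal depends on their condition. With UHRF1 overexpression, staining disappears between days 5 and 7 although the liver remains, and siblings keep staining. If tp53 loss restored only staining, you would mistake that for growth. If it restored only growth, you could miss it. Discarding unstained larvae might empty a whole group.

1. Confirm that EGFP survived processing. Otherwise, use anti-GFP on your spare fish. Avoid peroxide bleaching.
2. For any repeats, fix overnight in 4% paraformaldehyde, dehydrate into methanol, hold overnight at 4°C and rehydrate. Block for 90 minutes in 3% BSA, then stain overnight at 4°C in 1:500 Cy3-streptavidin.
3. Inspect left-side views in both channels at both ages. Green livers without red signal, alongside normally stained siblings, point to a biological change.
4. Trace day 5 transgenic left lobes independently in each channel, leaving out gut and yolk. For each fish, compute d = ln(EGFP area / Cy3 area).
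5. Exponentiate mean d and its confidence limits. On both backgrounds, the interval should lie near one compared with the rescue you hope to detect, and d should show no trend with size.
6. If so, use EGFP for all transgenics and Cy3 for all siblings. If not, measure histological sections or breed an independent liver reporter into every group.
7. Fit ln(area) at day 8 against transgene, tp53 genotype and their interaction, accounting for clutch. The exponentiated interaction tells you how much tp53 loss multiplies the transgenic-to-sibling ratio.

The substitution has support from just one model at day 5, and EGFP can miss silenced or dedifferentiated tissue, so verify some day 8 livers anatomically. Call your endpoint projected left-lobe area, state the labels, and score staining loss separately.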